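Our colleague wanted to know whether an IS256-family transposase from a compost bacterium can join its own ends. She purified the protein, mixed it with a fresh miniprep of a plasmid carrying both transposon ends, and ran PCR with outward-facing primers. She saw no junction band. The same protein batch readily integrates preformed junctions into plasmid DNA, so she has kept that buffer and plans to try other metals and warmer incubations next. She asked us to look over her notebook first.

The first thing to change is the donor. A fresh miniprep is mostly supercoiled, and a copy-out/paste-in transposase can fail to form detectable Figure-eight junctions on supercoiled DNA even though it prefers supercoiled targets for integration. Her integration result shows that the protein is active, but it cannot tell her which topology suits end joining.

She should cut the plasmid once in the backbone, leaving both ends and their flanks intact, and only then add transposase. This becomes her main reaction, with an equal amount of uncut donor beside it. She also needs a linear donor with one end and a reaction without protein. After stopping the reactions, she should cut the supercoiled sample too, so that PCR sees comparable templates. That late cut cannot replace the early one, because it cannot create junctions that never formed. Any band should be cloned and sequenced.

The preference for linear donor is known from just one enzyme, so her paired reactions will show whether it applies here. Metals and temperature can wait until then.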